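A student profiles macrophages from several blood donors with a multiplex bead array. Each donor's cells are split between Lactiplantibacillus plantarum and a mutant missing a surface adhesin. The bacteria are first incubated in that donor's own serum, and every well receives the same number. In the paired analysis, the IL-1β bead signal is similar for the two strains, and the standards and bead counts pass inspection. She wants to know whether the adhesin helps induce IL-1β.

**Question 1. Why can't the paired analysis rule out a role for the adhesin?**

Pairing controls for donor differences, but it does not equalize what the macrophages ingest. Losing the adhesin could raise uptake in every donor, particularly once serum has opsonized the bacteria. With a proportional response, twice as many internal bacteria at half the potency would give the same bead signal.

**Question 2. How should she repeat the work?**

She should give each donor's cells both strains, opsonized and unopsonized, plating the inocula and comparing growth in the assay medium. After a short spin and about 30 minutes of contact, she adds antibiotics for about an hour, having confirmed that they kill both strains. She then washes, gently lyses, and counts colony-forming units (CFU). Percent uptake equals 100 × intracellular CFU / inoculum CFU.

Companion wells stay in antibiotics, each later supplying both an array sample and a count. Percent survival equals 100 × later CFU / initial intracellular CFU. Because quickly killed bacteria form no colonies, she also stains in different colors before and after permeabilization, scoring those with only the second color as internal.

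Finally, she tests every combination with and without cytochalasin D, confirming the uptake block in both strains by staining. She could instead vary the inocula to obtain matching internal loads.

**Question 3. If she finds more mutant inside but equal IL-1β, has she shown masking?**

She has not, since release may be driven from outside the cell, and opsonization can lower IL-1β through altered signaling. Masking gains support only if blocking entry reduces release or the mutant falls short at matched loads. Unchanged release under a verified block argues against it. Dividing signal by CFU merely assumes a linear response. Had uptake, survival, and release all matched, she could report no detectable contribution at comparable load, although redundant stimuli might still hide one.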